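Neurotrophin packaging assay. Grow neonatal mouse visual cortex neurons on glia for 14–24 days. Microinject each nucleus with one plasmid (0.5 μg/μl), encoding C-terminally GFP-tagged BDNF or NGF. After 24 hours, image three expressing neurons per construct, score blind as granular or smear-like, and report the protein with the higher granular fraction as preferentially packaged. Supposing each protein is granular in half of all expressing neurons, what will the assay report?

The handling could influence what each neuron looks like. Nuclear injection of concentrated plasmid delivers a variable, often large dose, which can overload sorting and leave protein in the endoplasmic reticulum as a smear. Injection injury can produce bright beads resembling granules, and GFP can alter folding or be dimmed in acidic compartments. These effects could matter when interpreting real packaging, but they would have to act unequally on the constructs to create a systematic preference. Here both proteins are stipulated to be granular in half of expressing neurons, so any such effects are already included.

The larger problem is the decision rule. With three independent neurons, a construct yields zero, one, two or three granular cells with probabilities of 1/8, 3/8, 3/8 and 1/8. The observed fraction can never equal the true half. The two constructs tie with probability (1 + 9 + 9 + 1)/64, or 20/64, and the remaining 44/64 divides equally between them. Any inequality counts as preferential packaging, so a single cell can decide the result, however well the scoring is blinded.

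The assay will therefore report a false preference about 69% of the time, naming BDNF in about 34% of runs and NGF in about 34%, with a tie in only 31%. Adding neurons while retaining the rule would make ties rarer still. The remedy is to score several dozen neurons per construct across independent cultures and claim a preference only when the confidence interval for the difference excludes zero.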